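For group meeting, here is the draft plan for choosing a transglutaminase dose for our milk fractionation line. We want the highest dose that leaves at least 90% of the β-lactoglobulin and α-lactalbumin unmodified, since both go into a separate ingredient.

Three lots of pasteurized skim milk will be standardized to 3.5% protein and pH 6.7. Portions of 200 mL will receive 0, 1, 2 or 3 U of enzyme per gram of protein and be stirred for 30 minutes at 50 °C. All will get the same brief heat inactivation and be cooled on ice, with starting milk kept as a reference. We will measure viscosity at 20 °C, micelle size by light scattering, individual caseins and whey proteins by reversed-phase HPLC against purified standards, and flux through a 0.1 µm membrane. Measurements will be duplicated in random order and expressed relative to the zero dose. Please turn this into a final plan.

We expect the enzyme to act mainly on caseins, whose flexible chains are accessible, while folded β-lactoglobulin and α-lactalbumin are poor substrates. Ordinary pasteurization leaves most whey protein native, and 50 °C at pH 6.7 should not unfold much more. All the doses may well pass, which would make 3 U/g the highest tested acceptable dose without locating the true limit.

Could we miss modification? We could, if something else took the place of the lost protein in its peak. Casein that leaves its own peaks has to go somewhere, and reversed-phase retention gives no assurance that its crosslinked forms will avoid the whey proteins. Our milk holds about 28 mg/mL of casein, while a tenth of the β-lactoglobulin is only about 0.35 mg/mL. Even slight overlap could therefore turn a failing dose into a pass. We cannot predict whether it will happen, and purified standards would not show it, so we need a measurement that sorts the proteins on another basis.

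We will keep the design and quantify both whey monomers on non-reducing SDS-PAGE by calibrated densitometry, since casein polymers will run far above them. Including the starting milk will separate heat losses from enzyme losses. Bands that fade with dose will count as modification even if the HPLC areas hold steady. We will adopt the highest dose that keeps 90% of each monomer in all lots, allowing for measurement scatter.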